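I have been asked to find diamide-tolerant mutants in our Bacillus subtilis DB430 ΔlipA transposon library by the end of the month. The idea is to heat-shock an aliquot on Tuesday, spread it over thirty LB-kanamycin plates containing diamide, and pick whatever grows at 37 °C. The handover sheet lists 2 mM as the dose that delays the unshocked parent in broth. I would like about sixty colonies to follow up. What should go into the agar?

I can't borrow the 2 mM. This heat-shocked library forms no colonies on these plates within 40 hours even at 400 µM, so I would lose the whole round. The window is narrow, with single colonies at 200 µM and poorly tolerant satellites after about 16 hours at 100 µM. Tuesday therefore becomes a titration. I'll pour fresh LB-kanamycin plates at 0, 100, 200 and 400 µM, spread the heat-shocked library at my screening inoculum, and look at 16, 24 and 40 hours. The thirty plates get whichever dose gives sparse, discrete colonies.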